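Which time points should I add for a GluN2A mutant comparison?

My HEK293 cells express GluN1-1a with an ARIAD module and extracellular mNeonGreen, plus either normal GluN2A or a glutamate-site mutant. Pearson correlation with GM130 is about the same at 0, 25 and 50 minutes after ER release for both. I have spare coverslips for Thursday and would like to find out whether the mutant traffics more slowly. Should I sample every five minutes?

Best answer: Spend those coverslips on surface staining. Wild-type GluN1/GluN2A can reach the plasma membrane without detectably accumulating in the Golgi, so denser sampling will probably give another flat line.

Give 1 µM ligand for 60 minutes, fix, and apply anti-mNeonGreen without permeabilizing. Divide background-subtracted antibody signal by native green fluorescence per cell, then compare mutant with wild type, keeping no-ligand controls for both.

Not every lab sees this pattern, so include GluN1/GluN3A at 0 and 30 minutes. If its Golgi signal rises while your wild type stays flat but surfaces, trust the surface comparison.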